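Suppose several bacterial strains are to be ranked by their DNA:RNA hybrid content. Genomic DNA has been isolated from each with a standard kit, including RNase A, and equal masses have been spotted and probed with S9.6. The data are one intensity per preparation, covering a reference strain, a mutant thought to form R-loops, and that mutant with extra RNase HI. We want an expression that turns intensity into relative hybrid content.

Most people would first subtract the reference intensity from the mutant intensity. To see what that yields, write an unsaturated spot approximately as

S = aH + bD + B.

Here H is hybrid, D is double-stranded RNA, B is membrane background, and a and b are the antibody's responses. S9.6 prefers hybrids by only about five- to sixfold, so b is appreciable. RNase A favors single strands, so D can be large.

Subtracting one strain from another gives aΔH + bΔD, which measures hybrids only if ΔD is zero. Yet D can rise in an R-loop-prone mutant and drop with extra RNase HI, possibly because R-loops lead to truncated, structured transcripts. Rescue can move both terms together, so it cannot separate them.

We must instead remove one term at a time within each preparation. RNase III eliminates D, leaving

S₁ = aH + B.

Adding RNase H as well eliminates H, leaving

S₂ = B.

Therefore **aH = S₁ − S₂**, and this is the quantity to compare across strains. RNase H alone would leave us seeking a possibly small change on top of a large bD.

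The bench steps follow directly. Extract all strains alike, using about half the usual RNase A to spare hybrids. Place two 300 ng aliquots of each in RNase III buffer with about 2 units of RNase III apiece, and supplement one with RNase H. Hold both at 37°C for three hours. After phenol/chloroform extraction and ethanol precipitation, spot half of each on the same membrane, probe, and subtract.

The derivation assumes complete digestion, so S₂ should be nearly blank. A visible residue is not counted and calls for more enzyme or time. No general value of bD is established, but a mock digest, S₀, estimates yours as S₀ − S₁. Finally, the result is semiquantitative, and zero does not exclude R-loops that are rare, transient or lost during extraction.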